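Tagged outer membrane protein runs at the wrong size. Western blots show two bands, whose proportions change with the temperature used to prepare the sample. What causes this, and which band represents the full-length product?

This is most likely heat modifiability, in which case both bands are full length. Many outer membrane beta barrels stay folded in SDS until heated, and the compact form usually runs faster. The band that increases with boiling, normally the upper one, is the unfolded protein and is the one to compare with your predicted mass. Remember to add the tag and subtract roughly 2 to 3 kDa for a typical signal peptide.

To confirm, split one sample in reducing SDS buffer and hold aliquots at room temperature, 50, 70 and 95 to 100 °C for ten minutes. Run them together beside an untagged control, keeping the gel cool. One band should give way to the other as temperature rises. Very stable barrels may need longer boiling or 6 to 8 M urea. If the band that disappears is much larger than predicted, it is probably an oligomer, as with trimeric porins.

Proteolysis is the next possibility. Suspect it if the lower band accumulates during warm incubation and survives subsequent boiling, in which case the upper band is the intact product. Add protease inhibitors, work on ice and compare with cells lysed directly in hot sample buffer. If a smaller band appears only with prolonged boiling, consider cleavage at a heat-sensitive bond, while signal stuck in the well indicates aggregation. For either, use the lowest temperature that unfolds the protein.

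Should the result remain ambiguous, detect the opposite end of the mature protein with a second tag or have both bands mapped by mass spectrometry. Be cautious about quantifying the folded fraction from a Western, because the two forms can differ in transfer and tag accessibility.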